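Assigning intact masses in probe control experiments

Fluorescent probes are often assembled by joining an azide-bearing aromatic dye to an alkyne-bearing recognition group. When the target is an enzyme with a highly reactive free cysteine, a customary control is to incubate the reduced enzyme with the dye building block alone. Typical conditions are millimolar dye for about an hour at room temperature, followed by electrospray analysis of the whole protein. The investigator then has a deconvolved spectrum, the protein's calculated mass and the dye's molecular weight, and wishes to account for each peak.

Begin by treating the dye as a reagent. Under these conditions, an aryl or heteroaryl azide can react with a reactive thiol without copper or alkyne, releasing nitrogen and leaving a sulfenamide. Assuming that the azide is inert underestimates modification. Work in average masses relative to the reduced protein.

1. Enter unmodified protein at 0 Da, but do not presume that it is the main species.
2. Enter the sulfenamide at Δm = azide mass − 28.01 Da. A dye of 258.28 Da, for example, adds 230.27 Da. An adduct that retains the azide is not expected.
3. Enter sulfur loss at −32.06 Da, and set the deconvolution window to include masses below the parent. Calibrate well enough to separate this assignment from dehydroalanine at −34.08 Da.
4. Run protein with vehicle alone, and protein whose thiol was blocked before the dye was added. Both new peaks should be absent if they come from the dye acting on the free thiol.
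5. Acquire the spectrum again with gentler ion-source settings. The origin of the sulfur-loss species is unsettled, and it may be a gas-phase fragment of the adduct. If it shrinks while the adduct grows, fragmentation is likely, and the adduct peak alone understates the reaction.
6. Follow a time course at your working concentration to find how much protein is modified.
7. Test the fluorophore itself with an azide-free analogue, such as the corresponding amine. The precursor is a misleading control because its reactive group is absent from the finished triazole probe.

These assignments rest on one unusually reactive cysteine and one azide, together with known thiol–azide chemistry. That is enough to justify searching for both products, but it does not predict their abundance. Nor does it establish the same behavior for alkyl azides, ordinary cysteines or micromolar labeling, each of which needs its own check.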